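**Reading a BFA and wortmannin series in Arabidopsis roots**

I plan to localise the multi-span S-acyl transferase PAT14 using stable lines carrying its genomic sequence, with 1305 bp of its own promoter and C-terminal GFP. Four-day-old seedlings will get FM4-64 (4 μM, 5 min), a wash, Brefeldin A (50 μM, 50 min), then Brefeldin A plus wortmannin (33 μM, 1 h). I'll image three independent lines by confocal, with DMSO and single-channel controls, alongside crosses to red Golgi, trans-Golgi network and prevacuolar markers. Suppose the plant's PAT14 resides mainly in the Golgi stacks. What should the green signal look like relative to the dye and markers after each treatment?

Let's start with what each compartment does. In Arabidopsis roots, BFA aggregates the trans-Golgi network and early endosomes, trapping FM4-64 with them. Golgi stacks largely survive, because the ARF-GEF GNL1 is BFA-resistant, and they gather around that core. Wortmannin then swells prevacuolar compartments into rings.

Could GFP mislead us? It would have to mask a sorting signal or disrupt folding enough to redirect most of the protein. But this family's C-terminus normally faces the cytosol, away from the membrane spans, and the native promoter limits overloading. Serious misfolding would most likely give us an ER network or vacuolar signal, which we'd recognise. Mistargeting is therefore unlikely, and rescue of a pat14 mutant would confirm activity.

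We might also mistake a collar of Golgi stacks for a wortmannin ring. However, the collar is beaded, surrounds a dye-filled core and is already there after BFA alone, so our series separates them.

Before treatment and in DMSO, then, we expect green puncta matching the Golgi marker, often beside the trans-Golgi network marker, and largely separate from early FM4-64 puncta and the prevacuolar marker. After BFA, green should stay with the Golgi marker, clustered around cores containing the dye and trans-Golgi network marker, with some stacks still scattered. After added wortmannin, green should remain Golgi-associated and largely absent from the swollen prevacuolar rings. We should image the red marker crosses without FM4-64 unless we can separate their emissions.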